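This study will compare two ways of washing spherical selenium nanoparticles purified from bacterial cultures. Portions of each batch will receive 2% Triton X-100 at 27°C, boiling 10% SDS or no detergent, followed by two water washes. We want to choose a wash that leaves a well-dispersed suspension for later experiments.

Cap composition and aggregation will be separate outcomes, because Triton strips less of the lipid-rich cap yet can cause more clumping. For lipid, protein and carbohydrate per milligram of dry particles, we will calculate removal as 1 − treated/untreated. Aggregation will be judged from diameter, polydispersity and several electron microscopy fields. SDS will receive equal scrutiny, since size may hold or climb as cap is lost, even in one strain, for unknown reasons. Findings differ among laboratories, so our own untreated comparisons will decide the choice.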